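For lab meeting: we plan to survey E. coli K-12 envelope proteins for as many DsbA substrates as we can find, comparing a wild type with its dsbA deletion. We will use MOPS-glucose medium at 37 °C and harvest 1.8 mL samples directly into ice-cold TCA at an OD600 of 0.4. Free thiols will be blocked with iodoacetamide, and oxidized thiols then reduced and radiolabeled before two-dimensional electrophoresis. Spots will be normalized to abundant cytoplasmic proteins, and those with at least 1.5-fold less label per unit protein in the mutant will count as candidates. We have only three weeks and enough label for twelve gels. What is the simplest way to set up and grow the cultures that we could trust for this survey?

Your obvious choice is shaken flasks, but your assay finds a substrate only if it stays reduced without DsbA. A protein fully oxidized in the wild type is missed once its oxidation in the mutant exceeds 1/1.5, or about 67%, so consider what else could oxidize it.

Cystine in rich medium could, but unsupplemented MOPS-glucose avoids that. Oxidation during harvest should be minimal because TCA quenches thiol chemistry, and measuring label per unit protein allows for lower abundance, provided the spot remains visible.

That leaves oxidation during growth. The periplasm is exposed to dissolved oxygen, and slow growth in minimal medium gives disulfides time to form without DsbA. Neither TCA nor cytoplasmic normalization corrects for this. Strongly dependent substrates should still appear in shaken flasks, but you risk losing readily oxidized ones.

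Would restricting oxygen also disable DsbA in the wild type? It should not, because DsbB can pass electrons to menaquinone. Strict anaerobiosis, however, adds handling and risks stalling the mutant, which may depend on background oxidation of essential envelope proteins.

I would therefore grow both strains with limited oxygen, in identical, nearly full, loosely capped tubes standing at 37 °C, without cysteine or cystine. Start each from an independent colony, follow density in a parallel tube, and transfer directly into TCA at an OD600 of 0.4 without aerating. Six cultures per strain use your 6 × 2 = 12 gels.

As one precaution, spend the first few days on an unlabeled growth trial, allowing more headspace for both strains if the mutant is not still growing steadily at 0.4. I am confident you will recover abundant, strongly dependent substrates, and moderately confident you will find more than with vigorous shaking.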